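A high melting temperature might persuade a hasty reader that a vaccine protein will last. Yet one that survives in buffer at body temperature can lose detectable antibody binding within days when mixed with a particular immune-boosting additive. Why it does so is unknown.

Likewise, a truncated protein may seem unable to bind its partner when it has actually degraded during hours in cold cell extract, possibly through the proteasome, which ordinary inhibitors barely block. The shared pattern is that an incubation changes the material it was assumed to preserve.

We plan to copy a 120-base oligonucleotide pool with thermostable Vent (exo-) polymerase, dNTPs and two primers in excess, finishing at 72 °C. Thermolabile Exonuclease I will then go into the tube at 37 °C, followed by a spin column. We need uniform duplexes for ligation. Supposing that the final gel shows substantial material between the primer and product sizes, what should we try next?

**Match the parts**

- The vulnerable protein corresponds to the spare primers.
- The additive or extract corresponds to the spent reaction, still containing polymerase and dNTPs.
- The supposedly harmless incubation corresponds to digestion at 37 °C.

**Predict**

Primers may pair on cooling and grow into duplexes. Unlike the lost proteins, they would persist, and blaming weak digestion would waste the next attempt, because Exonuclease I needs single strands.

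**Act**

After lesion bypass with Dpo4, extension can beat digestion, so direct addition requires undetectable primers. For Vent, test that explanation by comparing samples from before and after digestion. Bands that appear only afterwards would support it, whereas earlier bands implicate the copying step. Gel-purify the affected batch. Next time, remove polymerase and dNTPs on a column immediately after copying. Add ThermoPol buffer to 1X, then 0.5 µl of exonuclease per 100 µl. Allow 4 minutes at 37 °C and 1 minute at 80 °C before the final column.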